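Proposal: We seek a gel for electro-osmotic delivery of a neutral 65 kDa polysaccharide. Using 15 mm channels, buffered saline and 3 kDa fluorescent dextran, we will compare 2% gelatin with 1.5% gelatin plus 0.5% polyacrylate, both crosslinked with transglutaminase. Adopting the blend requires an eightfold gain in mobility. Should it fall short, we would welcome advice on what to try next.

Review: The decision rests on a probe about a twentieth the mass of the cargo. A ratio measured with a substitute transfers only if the substitution affects both materials equally, and networks with the same solids content may have quite different pores. Here, plain gelatin probably sieves large molecules, while polyacrylate may loosen the crosslinking. The small dextran could then understate the gain, and the applicants would discard a gel that meets their target.

Even at 2% polymer, a neutral tracer's mobility can depend on its size, in opposite directions in these two gels. Moving from 3 to 70 kDa can halve it in gelatin and raise it by half in the blend, making a fourfold gain roughly twelvefold. Results differ between laboratories, so the applicants should check this before reformulating. They should run 3, 10 and 70 kDa dextrans in at least three channels per gel, subtract field-off from field-on front velocity, and divide by each gel's own field. The eightfold criterion should then be applied to the 70 kDa ratio.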